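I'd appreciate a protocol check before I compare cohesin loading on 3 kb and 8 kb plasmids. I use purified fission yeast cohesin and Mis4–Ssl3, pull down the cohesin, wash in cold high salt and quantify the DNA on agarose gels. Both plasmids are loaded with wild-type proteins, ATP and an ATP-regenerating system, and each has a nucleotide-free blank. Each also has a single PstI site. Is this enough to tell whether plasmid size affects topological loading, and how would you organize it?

Yes, the standard assay suits this comparison. Cold washes become misleading when hydrolysis is blocked, for example by ADP·BeF₃ or a Walker B mutation. Cohesin and loader then accumulate in an intermediate that encloses DNA and imitates loading, and an hour in high salt at 32°C is needed to clear it. Both of your plasmids meet wild-type cohesin with a steady ATP supply, so nothing stalls the reaction at that stage. Go ahead with your cold washes.

1. Prepare both plasmids in the same topological form. Use equal DNA masses so that cohesin sees the same number of base pairs, and note that the molar concentrations will differ.
2. Run the reactions and blanks side by side with the same protein batches, buffer and incubation time. Save a known fraction of each as input.
3. Stop with cold buffer containing 750 mM NaCl, and capture cohesin at 4°C.
4. Wash cold, once with 750 mM NaCl and three times with 500 mM NaCl, for a few minutes each. Rinse in about 100 mM NaCl.
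5. Check a small, equal portion of each bead sample for comparable cohesin recovery.
6. Elute and deproteinize the DNA. Run it beside dilutions of the matching input, keeping the bands within the detector's linear range.
7. Divide recovered DNA by input, correcting for the portions sampled, and subtract the corresponding blank.
8. Treat duplicate washed beads with PstI or with buffer alone, and examine both beads and supernatants. Topologically held DNA should leave after cutting and stay after mock treatment.
9. Repeat with independently assembled reactions, and report the difference between plasmids with its uncertainty.

Report moles of plasmid recovered as well as the fraction of input. One captured 8 kb circle gives more stain signal than one 3 kb circle, so a brighter band need not mean that more circles were captured.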